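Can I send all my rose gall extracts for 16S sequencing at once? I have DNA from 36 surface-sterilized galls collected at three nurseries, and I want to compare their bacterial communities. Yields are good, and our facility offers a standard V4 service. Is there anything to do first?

Sequence a pilot, because standard primers also amplify rose organelles. Use 799F/1193R, which target V5–V7 and discriminate against chloroplasts, and excise the bacterial band below the mitochondrial one. Experience differs among labs: host reads may nearly vanish or remain above 90%, so count yours.

If they stay high, see which organelles contribute. Put oligos matching those organelles' rRNA genes, but mismatching bacteria, into the first PCR, each with a 3′ C3 spacer to prevent extension. Blocking both organelles can raise a gall's bacterial share roughly twentyfold. Verify that with paired blocked and unblocked libraries.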